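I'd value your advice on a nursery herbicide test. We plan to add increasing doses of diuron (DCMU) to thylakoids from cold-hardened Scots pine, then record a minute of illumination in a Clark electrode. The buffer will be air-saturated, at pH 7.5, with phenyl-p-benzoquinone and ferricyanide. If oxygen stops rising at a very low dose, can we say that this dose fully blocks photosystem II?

You are treating zero signal as zero activity. Wherever two reactions push a reading in opposite directions, zero marks only the point at which they match.

Pine thylakoids consume oxygen in the light despite your acceptors, particularly in early spring and so perhaps after cold hardening, and this continues with diuron present. The rise could therefore vanish while much of photosystem II still works, making the herbicide look too potent. Even your untreated control may fall.

Measure the whole series from zero oxygen to starve that uptake. Bubble nitrogen through the chamber until it reads zero, add thylakoids in darkness, and keep bubbling until zero returns, about 8–10 seconds. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Express each early slope relative to an identically purged solvent control, since later readings suffer as evolved oxygen feeds uptake again.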